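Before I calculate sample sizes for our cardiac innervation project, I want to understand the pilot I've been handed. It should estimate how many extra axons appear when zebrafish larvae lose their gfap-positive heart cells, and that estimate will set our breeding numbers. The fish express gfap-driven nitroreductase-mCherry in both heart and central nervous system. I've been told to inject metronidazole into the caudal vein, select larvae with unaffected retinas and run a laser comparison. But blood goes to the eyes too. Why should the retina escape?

The reason is unsettled. What happens in these larvae is that injection ablates the cardiac cells and raises axon counts, much as the laser does, while retinal fluorescence shows no detectable fall. That last observation rests on limited intensity measurements, in fish that may already have been chosen for healthy retinas.

One possible explanation is that venous blood reaches the heart before the head, giving it a larger exposure. Another is that the drug goes everywhere, and the apparent selectivity comes from screening and from retinal cells being less sensitive or their loss harder to see. In that case a dilute bath might serve equally well. An ordinary unscreened bath, though, leaves selectivity to a promoter active in both places, and I could end up sizing the project around an effect of central damage.

I can get a usable estimate under either explanation.

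1. I'll start with 10 mM metronidazole, stored away from light.
2. Between days 3 and 5, I'll inject it into the caudal vein, with DMSO-injected siblings alongside.
3. I'll read mCherry in every heart and retina, keeping treated larvae only when the heart is dimmer than in controls and the retina is unchanged. I'll also record the fraction that pass.
4. On day 5, I'll laser-ablate the same cardiac cells in a separate set, with gfap-negative heart sites as the control targets.
5. On day 6, I'll count axons in all four groups.

The laser comparison matters most, because the eye cannot tell me whether the brain and spinal cord survived. I expect a similar increase by both methods, which shows that the effect needs neither metronidazole toxicity nor central ablation. I'll put that confirmed increase and its spread into the power calculation, then divide the required number of treated larvae by my pass fraction to get the number to inject.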